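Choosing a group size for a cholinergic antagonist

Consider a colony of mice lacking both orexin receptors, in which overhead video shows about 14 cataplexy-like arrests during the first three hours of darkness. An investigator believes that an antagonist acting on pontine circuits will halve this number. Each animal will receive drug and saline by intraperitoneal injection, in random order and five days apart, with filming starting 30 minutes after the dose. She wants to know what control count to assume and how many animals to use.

The dose goes into the abdomen, and that settles which control count to use. Arrests can fall by about 95% when mice carry a pontine cannula and are infused through it shortly before recording, leaving almost nothing for a drug to suppress. These animals undergo neither procedure. Intraperitoneal saline leaves arrests near their usual frequency, wherever the test drug is thought to act, so the colony's figure of 14 is a sound planning value.

Proceed with the ordinary crossover calculation for 80% power at a two-sided 5% level: n = 7.85 × [1/m + 1/(Rm)] / (ln R)². With a saline count of m = 14 and a rate ratio of R = 0.5, this gives 3.5, rounded up to four mice.

Treat four as a minimum, since the approximation is optimistic for tiny groups and ignores extra variation between nights. Simulate negative binomial counts using the existing recordings to choose the final number. Then compare drug with saline within animals, and score activity to check for sedation.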